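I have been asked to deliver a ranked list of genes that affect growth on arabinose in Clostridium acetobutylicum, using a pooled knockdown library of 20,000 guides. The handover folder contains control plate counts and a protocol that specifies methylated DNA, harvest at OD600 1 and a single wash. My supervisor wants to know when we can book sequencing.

My ranking will only be meaningful if each guide starts in many cells. A hundred founders apiece means two million transformants. The inherited protocol might give tens of thousands per pulse, so guides would vanish by chance and look important. Deeper sequencing cannot restore them.

The main thing I must change is the harvest, to OD600 0.2–0.25, which could bring millions within reach. I will grow about five times the usual volume, wash twice in ice-cold anaerobic sucrose-phosphate buffer and resuspend at the culture volume divided by 200. After adding DMSO to 10%, I will pulse 590 µL with at least 10 µg of methylated DNA (4 mm gap, 2.0 kV, 25 µF, infinite resistance) and allow at least four hours of recovery.

Other groups have had mixed success, so a replicating control comes first. I will calculate total transformants as colonies divided by the fraction plated, treating that as an upper estimate because cells can divide while recovering. I will book sequencing once the coverage looks sufficient.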